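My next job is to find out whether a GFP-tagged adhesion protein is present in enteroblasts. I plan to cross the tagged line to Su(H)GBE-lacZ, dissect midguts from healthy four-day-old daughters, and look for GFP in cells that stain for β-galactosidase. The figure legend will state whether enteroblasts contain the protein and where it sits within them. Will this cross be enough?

I would need more if I meant to call the unstained stem cells Notch-inactive, because this reporter misses their weak Notch-dependent expression. Detecting that takes E(spl)mβ-lacZ, with Delta staining and Notch RNAi as a check.

My legend, however, only locates a protein within enteroblasts. Su(H)GBE-lacZ identifies those cells in normal guts, and its failure to label stem cells helps me tell the two apart. Nothing I plan to say depends on Notch being off anywhere. I will set up the cross as planned and score GFP in the β-galactosidase-positive cells.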